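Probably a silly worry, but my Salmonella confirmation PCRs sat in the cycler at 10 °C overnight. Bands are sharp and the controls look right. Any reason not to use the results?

No, go ahead and use them. PCR products are stable overnight at 10 °C, which is a routine hold temperature, and the polymerase has very little activity there. Degradation would give faint or smeared bands, so sharp bands of the expected size with correct controls mean you can score the run as usual.

There's no need to repeat anything. Just note the hold on the worksheet if your procedure specifies something different. If you want to keep the products, they will be fine at 4 °C for a week or so, or at minus 20 °C for longer.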